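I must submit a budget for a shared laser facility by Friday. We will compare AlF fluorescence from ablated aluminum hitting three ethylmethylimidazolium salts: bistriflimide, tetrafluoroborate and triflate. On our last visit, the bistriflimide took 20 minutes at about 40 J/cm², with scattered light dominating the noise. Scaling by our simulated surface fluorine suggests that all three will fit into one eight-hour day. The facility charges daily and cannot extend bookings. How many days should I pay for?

Replace the simulated ratios with measured responses for each anion before costing anything. Relative to bistriflimide, start with r = 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. Exposure misleads in both directions, and triflate's deficit is probably chemical.

Because background dominates your noise, equal precision takes 20 minutes divided by r². Tetrafluoroborate needs at most about 25 minutes, but triflate needs roughly 33–68 hours. Budget about ten eight-hour days to cover the slow end, sample changes and reference runs. If that is unaffordable, accepting half the signal-to-noise on triflate cuts its time fourfold. Reducing scattered light will also help.

These starting ratios come from one apparatus, so try to buy a pilot day before fixing the main booking. Keep your high fluence, alternate triflate with bistriflimide at that same setting, and integrate over delay only until just before wall-scattered AlF returns. Then recalculate the booking from your own r. Include independently sourced triflate, checked by proton and fluorine NMR, in case the yield is weaker still.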